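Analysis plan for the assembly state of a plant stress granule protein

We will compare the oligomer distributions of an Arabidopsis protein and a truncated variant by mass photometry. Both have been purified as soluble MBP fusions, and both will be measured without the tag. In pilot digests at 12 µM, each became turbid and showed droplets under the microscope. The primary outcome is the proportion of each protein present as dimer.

The conventional preparation would add salt, dilute severalfold and analyse the supernatant, but this could leave us measuring an unrepresentative remnant. Certain condensates, including those of yeast Edc3 and Pat1, form below 1 µM and survive salt and glycerol, although arginine dissolves them.

We will therefore screen both constructs within one hour of condensation, because waiting a day raises the arginine requirement. Aliquots of equal protein concentration will receive pH-adjusted arginine at 0, 50, 100, 250, 500 or 750 mM, or else high salt or glycerol. We will record microscopy and calculate recovery as the cleaved band intensity after spinning divided by its intensity in an equal unspun volume. This screen is necessary because the yeast behaviour may not transfer.

The lowest additive concentration giving nearly complete recovery of both constructs will be used from cleavage onward, once protease activity is confirmed. Samples will be measured that day, immediately after dilution, against matched blanks and calibrants. If arginine is chosen, dimer proportions will be reported at two residual concentrations, since it may weaken native contacts.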